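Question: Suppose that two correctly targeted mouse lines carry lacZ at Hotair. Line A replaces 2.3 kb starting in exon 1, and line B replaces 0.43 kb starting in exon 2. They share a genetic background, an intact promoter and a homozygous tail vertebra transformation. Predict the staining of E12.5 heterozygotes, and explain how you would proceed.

Model answer: The alleles agree in loss of function but differ in what they leave behind. Breaking a gene requires only that something essential be lost, whereas tracing its activity requires that everything needed for expression survive. Line A discards early sequence that may contain regulatory or splicing elements, although this is unproven. Treating the lines as interchangeable could lead someone to call expressing tissues negative.

Line B should stain the tail bud and genital tubercle, and line A should show little or no specific signal. This prediction rests on the record of these particular designs, since exon 1 replacements elsewhere usually stain. Neither a retained promoter, correct targeting nor a phenotype validates a reporter. I would pilot about five heterozygotes per line with wild-type and proven lacZ controls, compare them with in situ hybridization, and use B for mapping and A as the surer null.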